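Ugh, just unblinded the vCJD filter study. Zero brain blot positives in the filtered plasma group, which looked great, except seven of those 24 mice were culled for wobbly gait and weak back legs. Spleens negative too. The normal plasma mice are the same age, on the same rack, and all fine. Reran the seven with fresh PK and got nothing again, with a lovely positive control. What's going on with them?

My best bet is a prion disease with little or no PK-resistant PrP, so don't count those seven as uninfected. Intravenous vCJD plasma can leave mice with PrP deposits seen only on cord immunohistochemistry, or brain lesions without detectable abnormal PrP. Both forms can transmit despite negative brain and spleen blots. Healthy matched controls argue against age or housing, and your rerun makes a failed blot unlikely.

The next possibility is something introduced by filtration, such as a leachate or microbial contaminant. If your normal plasma went through the same type of filter, that becomes much less likely. Third is a cage problem, such as infection or injury. Check the records today: late, progressive disease across several cages favours prions, onset soon after injection favours toxicity or contamination, and clustering suggests a cage effect. Look for similar blot-negative cases in the unfiltered group too.

The most useful next test is blinded histology of brain, including brainstem, and cervical, thoracic and lumbar cord, with H&E, GFAP, Iba1 and PrP staining, alongside matched controls. Include nerve, muscle and vertebral column if you have them, to catch neuropathy or compression. Send frozen brain, cord and spleen for PMCA validated for vCJD, since standard RT-QuIC detects this strain poorly. Phosphotungstate precipitation before blotting is a useful interim check for low levels of PrPres.

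Specific deposits or seeding activity with clean controls would mean the filter let prions through. Negative results, even by PMCA, wouldn't clear it, so if the illness remains unexplained, the deciding test is a secondary bioassay, which is slow enough to start planning now.

Meanwhile, keep every remaining tissue, collect fixed and frozen cord from any survivors, and stain cord from the other seventeen and the unfiltered group, since healthy-looking mice can have deposits too. Record that these analyses followed unblinding, and report 0 of 24 blot-positive, with 7 of 24 culled for unexplained neurological disease. Then calculate efficacy, with confidence intervals, for blot positives, all confirmed infections, and confirmed plus suspected cases. If protection shrinks as the definition widens, the filter may be letting atypical disease through.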